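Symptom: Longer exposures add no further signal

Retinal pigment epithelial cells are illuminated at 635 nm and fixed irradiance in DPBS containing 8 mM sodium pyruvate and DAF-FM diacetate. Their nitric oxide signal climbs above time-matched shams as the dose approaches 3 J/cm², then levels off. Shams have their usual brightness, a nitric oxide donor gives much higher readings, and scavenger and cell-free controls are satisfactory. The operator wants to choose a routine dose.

A disappointing light response can originate in the buffer when fuel has been omitted or exchanged. Having no substrate can abolish the rise, and succinate can reverse it, typically with dim shams in both cases. Here the cells already have pyruvate, the baseline is normal and the response is positive, so that cause does not apply.

Read the curve as an ordinary dose plateau. Plot 100 × (exposed − sham)/sham against dose and adopt the lowest dose that reliably reaches the flat region, about 3 J/cm². Keep the present buffer and irradiance.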